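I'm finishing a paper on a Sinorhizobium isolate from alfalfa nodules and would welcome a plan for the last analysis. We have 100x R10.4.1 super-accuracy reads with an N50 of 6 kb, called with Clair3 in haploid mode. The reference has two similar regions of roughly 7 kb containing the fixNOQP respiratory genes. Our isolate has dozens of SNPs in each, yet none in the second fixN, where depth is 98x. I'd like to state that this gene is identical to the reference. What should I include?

The usual argument is that good depth plus no calls means identity, but it fails in long repeats crowded with variants. Reads can map to the wrong copy and dilute a real allele until a haploid caller reports nothing. Exchange in both directions preserves depth, and nearby SNPs may still be called correctly. Here is my plan, in which step 5 matters most.

1. Define the repeat boundaries. Run `nucmer --maxmatch --nosimplify -p self ref.fa ref.fa`, then `show-coords -rTH -I 60 self.delta`. Drop each region's match to itself and merge the remaining intervals.

2. Measure variant density in 100 bp windows against the rest of the genome. Add differences visible only in the pileup, or you will underestimate it.

3. Examine base counts along both copies. An identical gene should show almost entirely reference bases. Be suspicious of splits well beyond those in single-copy genes, particularly if one base matches the other copy.

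4. Run Medaka with the model matching your basecaller. It may restore lost SNPs, though the evidence is slim, so test its calls in the next step. Agreement from most other callers means little because they can fail in the same way.

5. Select reads running well into unique sequence, ideally on both sides, and make a consensus for each copy. Count them, because with a 6 kb N50 most will not span the region. A de novo assembly spanning each copy also serves. Confirm that the splits disappear, then compare each consensus with the reference. If they persist, investigate an additional copy or an impure culture.

6. Claim identity only if that copy's own sequence supports it. Failing that, write "no variants called; sequence unresolved in a variant-dense repeat."

No length or identity cutoff is established for this problem, and most repeats are called properly, so there is no need to mask them all.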